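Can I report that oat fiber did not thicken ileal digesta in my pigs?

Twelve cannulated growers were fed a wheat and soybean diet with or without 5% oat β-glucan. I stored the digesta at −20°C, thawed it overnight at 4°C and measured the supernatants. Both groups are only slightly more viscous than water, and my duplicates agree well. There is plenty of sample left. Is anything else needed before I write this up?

Hold off, because a freeze and thaw can mask virtually the whole β-glucan effect, however well duplicates agree. Split each supernatant, heat one part in a closed tube at 80°C for 10 minutes, then mix and cool it. Measure both parts at matching temperature and shear rate, and report both. Heat the control pigs' samples as well, since they will probably thicken about twofold, and judge the diet by heated treatment minus heated control. Evidence is limited, so compare with fresh digesta before treating heated values as those in the pig.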